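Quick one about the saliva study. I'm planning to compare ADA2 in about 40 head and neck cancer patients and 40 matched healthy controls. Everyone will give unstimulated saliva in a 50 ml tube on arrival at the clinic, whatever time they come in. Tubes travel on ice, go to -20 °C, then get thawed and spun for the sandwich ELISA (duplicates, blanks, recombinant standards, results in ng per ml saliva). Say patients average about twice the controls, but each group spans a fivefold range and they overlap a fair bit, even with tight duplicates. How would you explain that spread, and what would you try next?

Tight duplicates tell you that the variation is mostly in the tubes rather than in pipetting the wells. They can't tell you whether it reflects lasting differences between people or the state of each mouth at that moment.

That matters because you're reporting ng per ml of a fluid whose dilution keeps changing. Someone arriving early without breakfast may give concentrated saliva, while someone who has just eaten, drunk or brushed their teeth has washed out accumulated protein and may still have increased flow. Could that be big enough to matter against a twofold group difference? Yes, salivary protein concentrations can move by roughly twofold or more with flow and time of day, and your collection controls neither. If arrival habits are similar in both groups, this mainly widens the ranges. If patients tend to come fasting or have drier mouths, it could also inflate their average.

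Real differences in gum inflammation, bleeding and tumour ulceration probably contribute too, so I wouldn't expect all the overlap to disappear. The single freeze and thaw is shared by everyone and is a less likely explanation.

You can separate these sources cheaply. Have about six volunteers collect on waking, just after breakfast, and one and two hours later, on two or three days, and run each person's samples on one plate. Time and weigh the collections to get flow rate, and measure total protein. If one person covers much of the fivefold range, sampling is a major cause. If each stays steady, the spread is mainly between people.

My working explanation is uncontrolled collection on top of real biological variation. Run that pilot before recruiting, then collect from everyone in the same morning window, before food, drink or toothbrushing, and report ADA2 per mg protein and per minute alongside ng/ml.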